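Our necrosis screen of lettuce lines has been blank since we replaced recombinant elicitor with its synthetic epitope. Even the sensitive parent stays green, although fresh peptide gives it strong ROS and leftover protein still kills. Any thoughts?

Most likely the free peptide is enough for recognition but not for killing. Strong ROS shows that the peptide is active, and death with the protein shows that the plants can still respond. Some epitopes trigger ROS as free peptides but need a carrier protein to kill, possibly for stability or conformation. Alternatively, necrosis may need another region or the intact fold, as with NLPs, where nlp20 triggers immunity without the parent protein's cytolytic activity.

The peptide may also be too dilute or degraded too quickly to sustain a response, which higher or repeated doses may fix. Less likely, a contaminant in the protein preparation causes the death, which would call for further purification.

Infiltrate the sensitive parent and an insensitive line with peptide at 1, 10 and 100 µM, repeating one set the next day. Include protein, solvent and an empty vector preparation, and score for a week. If peptide kills only the sensitive parent, screen with that regime. If the empty vector preparation kills, suspect contamination.

If only the protein kills, go back to it, and aliquot what's left for controls while you make more. Before concluding that the epitope can't kill, purify it from E. coli fused behind His-tagged maltose-binding protein (MBP), leaving the carrier attached. This may not work for your elicitor in lettuce, so test both lines, starting at 1 µM, beside equimolar full-length protein and identically purified MBP. If the fusion matches the protein and MBP does nothing, you can screen with it.

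Should production be limiting, try Agrobacterium expression of the secreted full-length elicitor, checking for background necrosis in each line.

You could also screen by peptide ROS, but first compare it with protein necrosis on a dozen lines, because the two traits may segregate separately. Treat the blank lines so far as untested.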